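Anyone testing whether a protein bursts red cells would assume that buffer alone marks zero. But washed cells can lyse in buffer, while added protein protects them, probably by coating surfaces and membranes. The blank can thus hold more background than the sample.

Fly researchers meet something similar when blocking synaptic release. Their control, an inactivated blocker, can slightly alter neuronal branching, possibly through residual activity. Both baselines can move in the treatment's direction, leaving a deceptively small gap.

Exercise.

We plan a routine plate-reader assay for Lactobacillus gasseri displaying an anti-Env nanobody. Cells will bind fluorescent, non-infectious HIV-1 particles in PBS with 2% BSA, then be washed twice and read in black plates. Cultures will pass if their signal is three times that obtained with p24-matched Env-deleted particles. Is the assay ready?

Solution. Env-deleted particles resemble the inactivated blocker in lacking just one function. If, like the buffer, they also give more background than the sample contains, good cultures will fail. Albumin can't supply the cure this time, since it doesn't compete for sugar-binding sites.

One check is needed first. With L. rhamnosus, Env-deleted particles can be the stickier kind, probably because bacterial lectins bind their producer-cell glycoproteins. Adding 50 mM methyl-α-D-mannopyranoside lowers that background about fivefold without costing capture. For L. gasseri, run both particles on display and empty-vector cells, with and without sugar. Adopt it if Env-deleted signal becomes low on both strains while capture persists. Otherwise, titrate it or try another competitor before fixing the pass mark.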